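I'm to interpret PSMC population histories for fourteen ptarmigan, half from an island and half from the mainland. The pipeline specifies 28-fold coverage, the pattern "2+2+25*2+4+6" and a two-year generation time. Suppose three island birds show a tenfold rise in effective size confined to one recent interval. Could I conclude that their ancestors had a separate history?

Every bird would pass through a structure that nobody has tested on it. A fit can't revise what it is handed, so it moves whatever remains adjustable. I remember this from muscle MRI, where fixing water's diffusivity too high shrinks the fitted fibre diameters, yet leaves them believable.

My fixed ingredient is the division of time, and the adjustable one is population size. The island's special history could be three inflated estimates. I might feel protected because the first interval is already split, but splitting can introduce false peaks as well as erase them, differently among members of one species. Probably it spreads the informative events too thinly. That evidence comes from one mammal, so for birds it's a suspicion to check.

Before concluding anything, I'll also run all fourteen with the unsplit "4+25*2+4+6" and with "1+1+1+1+25*2+4+6". A peak that disappears under either is probably an artifact. Each bird gets the pattern that minimizes single-interval spikes, and if a lone spike survives all three, I'll leave that period unresolved.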